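An alteration aimed at one function often takes a second with it, because the two occupy the same or adjoining structures.

Consider replacing a linker in the transcription factor Oct4 with an equal length from its relative Oct6. The swap carries along one residue of an adjoining charged motif. Activity vanishes, possibly through changed charge or spacing, and a partly required linker appears essential.

Similarly, a double mutation intended to stop the scaffold protein TKS5 from binding lipids keeps it off the vesicles called endosomes. Yet most of that effect comes from one substitution, which breaks its association with a partner protein. In both cases, two losses are booked as one.

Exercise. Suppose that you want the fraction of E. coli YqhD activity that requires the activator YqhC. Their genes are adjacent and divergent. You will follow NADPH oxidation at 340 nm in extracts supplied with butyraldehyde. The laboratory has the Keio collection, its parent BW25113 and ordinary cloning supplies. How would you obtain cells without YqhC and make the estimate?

Solution. Removing a gene means choosing boundaries, and a misplaced boundary adds the neighbour's loss to the result. Here yqhC corresponds to the linker or the lipid site, and yqhD to the charged motif or the partner contact. The Keio ΔyqhC strain, JW5849, does lack the start of yqhD, so it would suggest total dependence whatever the truth.

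Unlike the hidden job of an amino acid, this damage can be read from a map. Position the construction primers' homology arms on the parent genome and inspect both strands between them. Having confirmed the overlap, make your own deletion within yqhC, preserving the intergenic region, and sequence its junctions. Assay it beside the parent and a yqhD knockout. Provided that other reductases contribute equally in all three, the fraction you want is (parent − clean yqhC knockout) / (parent − yqhD knockout).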